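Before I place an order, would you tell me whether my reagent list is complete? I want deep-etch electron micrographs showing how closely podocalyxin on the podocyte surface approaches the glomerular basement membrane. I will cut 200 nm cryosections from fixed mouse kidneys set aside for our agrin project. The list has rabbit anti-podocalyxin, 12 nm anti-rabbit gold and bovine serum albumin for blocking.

Your list is complete. In mouse kidney cryosections, very sparse gold is a problem when a rabbit antibody to agrin's C-terminal end is used to label the basement membrane itself. That experiment needs an unconjugated bridging antibody between the primary and the gold. Your target, however, is podocalyxin on the cell surface, which labels well in this tissue with an ordinary gold secondary. Block as usual, apply the primary overnight at 4°C, wash, and add the gold at 1:15 for two hours. Place the order as written.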